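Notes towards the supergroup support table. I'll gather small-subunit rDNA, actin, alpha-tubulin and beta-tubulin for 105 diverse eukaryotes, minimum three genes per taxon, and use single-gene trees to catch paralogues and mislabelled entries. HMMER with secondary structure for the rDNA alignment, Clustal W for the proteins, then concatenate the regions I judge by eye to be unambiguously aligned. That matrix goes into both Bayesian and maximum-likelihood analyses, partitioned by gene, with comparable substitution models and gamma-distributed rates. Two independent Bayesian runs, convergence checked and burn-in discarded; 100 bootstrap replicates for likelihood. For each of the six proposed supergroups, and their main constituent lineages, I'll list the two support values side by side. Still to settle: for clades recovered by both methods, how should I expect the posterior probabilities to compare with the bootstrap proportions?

Four genes supply very roughly 2,000 to 2,500 retained positions to resolve about 100 internal branches, and a short, deep branch may depend on only a handful. Each bootstrap replicate omits about 37% of the original sites and repeats others, readily overturning a narrow advantage. Posteriors respond exponentially to log-likelihood differences, so an advantage of roughly three to five units over a single rival can already give 0.95 to 0.99. They therefore saturate much sooner.

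Using 100 replicates adds a standard error of about four to five percentage points at moderate support. That can reverse close comparisons but is too small to erase gaps of tens of points. Model misspecification, particularly in fast-evolving rDNA and tubulins, can mislead both methods, but usually widens the gap by making posteriors overconfident.

For shared clades, posterior probabilities should generally equal or exceed bootstrap proportions. Well-defined constituent lineages should approach 1.00 and 95 to 100%, while deeper nodes may pair posteriors of 0.95 to 1.00 with bootstraps of roughly 50 to 80%, or lower. Occasional reversals will mostly involve weak nodes. The side-by-side table is appropriate, with each measure read on its own scale and a high posterior with a low bootstrap treated as tentative.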